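Detergent is used to let antibodies into fixed Toxoplasma cysts. Left in every buffer, however, it can wash a membrane-associated protein off the rim of older cysts, so that the protein seems to move inward with age. A short exposure preserves it. A treatment that gives access to a sample can also remove what you came to see, and unequally between samples.

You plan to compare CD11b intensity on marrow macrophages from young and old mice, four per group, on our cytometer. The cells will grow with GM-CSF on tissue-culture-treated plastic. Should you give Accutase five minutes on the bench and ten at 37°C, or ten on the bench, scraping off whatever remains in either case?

Your signal lies on the very surface being treated, and the harsher a treatment, the more it tends to take beyond its target. Accutase corresponds to the detergent, and CD11b to the rim protein. Warm digestion will make your cells read too dim. Since the groups need not lose equal amounts, it could also create or hide an age difference.

We recommend the second option. The warm schedule lowers CD11b staining, probably through proteolysis, and still leaves about half the cells attached. Ten minutes at room temperature gives staining comparable to an enzyme-free harvest. Stop on time, collect into cold medium with 10% serum, and pool with the gently scraped remainder. The evidence is limited, so check your antibody at both ages against cells scraped after 15 minutes in EDTA on ice.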